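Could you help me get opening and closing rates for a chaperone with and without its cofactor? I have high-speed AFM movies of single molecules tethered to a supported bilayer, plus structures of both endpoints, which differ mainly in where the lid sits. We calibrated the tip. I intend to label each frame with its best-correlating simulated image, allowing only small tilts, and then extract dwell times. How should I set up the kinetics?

Your tether lets the chaperone shift and rock between scan lines. The resulting ragged outline can outweigh the lid in whole-image correlation, despite your calibration and tilt limit. Wrong labels then become false transitions that shorten dwell times, so fix the labels first.

Cluster molecular dynamics snapshots spanning lid opening into states. Render at least a million clean images with varied poses and tips. Build a partner for each line by line, drawing a fresh Gaussian offset from the starting pose every line. Begin with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, increasing them until the simulations cover your roughest frames in both conditions.

Train a vision transformer to recover the state and clean image, minimizing cross-entropy plus 100 × mean squared error. Classify your frames, then obtain orientation by fitting only the assigned state's central structure to the denoised image.

Before counting dwells, test on distorted images from held-out trajectories and merge confused states. Experimental validation is thin, so compare occupancies with an independent measurement. Transitions within a frame are not modeled.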